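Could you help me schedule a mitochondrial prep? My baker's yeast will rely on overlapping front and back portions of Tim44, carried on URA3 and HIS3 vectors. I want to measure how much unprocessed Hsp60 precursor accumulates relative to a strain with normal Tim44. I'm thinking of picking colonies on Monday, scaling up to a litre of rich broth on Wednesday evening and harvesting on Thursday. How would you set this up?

Keep uracil and histidine out of every plate and culture, including Wednesday's litre. Intact Tim44 can reappear after one nonselective night and make the defect look milder. Viability won't prevent this, because whole protein also keeps cells alive. Use glucose at 30°C and harvest in log phase, since these conditions together with selection give mitochondria without detectable full-length protein. On Thursday, immunoblot each preparation alongside your normal strain, using antibodies that detect both portions and intact Tim44. Reject any split-strain preparation with a full-length band, and quantify Hsp60 precursor in the rest.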